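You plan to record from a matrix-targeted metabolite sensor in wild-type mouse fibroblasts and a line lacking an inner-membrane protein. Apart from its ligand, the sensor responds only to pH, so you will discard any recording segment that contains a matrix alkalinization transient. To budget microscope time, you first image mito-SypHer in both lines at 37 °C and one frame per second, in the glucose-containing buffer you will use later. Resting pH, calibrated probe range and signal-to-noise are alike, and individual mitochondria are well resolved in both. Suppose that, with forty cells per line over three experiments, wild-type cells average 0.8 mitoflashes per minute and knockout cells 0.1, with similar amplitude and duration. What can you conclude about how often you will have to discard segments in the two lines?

The pilot gives 0.8 flashes per minute in wild-type cells and 0.1 in knockouts. Similar resting pH, probe range and signal-to-noise make it unlikely that the knockout merely hides its events. Fragmented mitochondria could produce small flashes that vanish in a cell average, but individual organelles are well resolved in both lines. Similar durations also argue against unequal losses at one frame per second.

SypHer binds protons as well as reporting them, but its buffering should be small beside that of matrix phosphate and proteins, and the matching amplitudes give no hint of selective damping. Its peroxide-sensing function is disabled, so reading these flashes as alkalinizations is reasonable. Excitation light can provoke mitochondrial events, which makes the absolute rates somewhat dependent on illumination, but nothing here suggests that light created the difference.

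Glucose lets cells lean on glycolysis, and the knockout might flash more with a respiratory substrate. That would matter for a claim about mechanism, but the later recordings use this same buffer. The metabolite sensor will bind some ligand, yet I have no particular reason to expect that to alter flashing. Its pH sensitivity may differ from SypHer's, which changes how visible a transient is without changing whether the segment contains one.

Event rate still has to be converted into discarded segments. Assuming roughly independent events and whole-cell recordings, ten-second segments would be lost about 12% of the time in wild type and 2% in the knockout. For one-minute segments the figures are about 55% and 10%, and for five minutes they are 98% and 39%. Clustering of flashes in particular cells would lower these losses somewhat.

I would budget for about eightfold fewer interruptions in the knockout. With one-minute segments, that means recording roughly 2.2 minutes per usable minute in wild type and 1.1 in the knockout, keeping illumination close to that of the pilot. I am quite sure that the knockout will need substantially fewer discards, and less sure of the exact percentages.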